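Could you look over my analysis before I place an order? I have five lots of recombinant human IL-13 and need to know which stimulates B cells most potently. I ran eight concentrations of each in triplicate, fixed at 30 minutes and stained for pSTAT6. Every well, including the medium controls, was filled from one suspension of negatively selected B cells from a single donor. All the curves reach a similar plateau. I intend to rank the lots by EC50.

Early pSTAT6 counts signaling from both full-length IL-13Rα1 and a truncated isoform that dampens later gene induction. Because people express different proportions of the two, phosphorylation can misrank donors, and comparisons between people call for next-day CD23 induction over a time-matched untreated culture.

Your wells all came from one suspension. Every lot therefore met the same receptor mixture, and isoform variation cannot explain differences between your curves. Go ahead with your analysis:

1. Apply the same B-cell gate throughout, and subtract the medium control's median pSTAT6 fluorescence from each well's median.
2. Fit a four-parameter logistic curve to each lot, checking that the slopes are similar and both plateaus are covered.
3. Choose a reference lot and calculate relative potency as the reference EC50 divided by the test EC50.
4. Repeat with fresh dilutions, again putting all five lots on one cell preparation. Treat differences within the run-to-run variation as ties.

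Order the lot that is reproducibly most potent. You do not need to add overnight cultures to make this purchase.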